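A comparator that does part of the treatment's work makes the treatment look weaker than it is. Today's reading supplied a surgical example. To model glaucoma, a thread is tied around a rat's eye to raise its pressure. A sham thread, merely laid flat, seems harmless at first but can raise pressure weeks later, probably by tightening. The control eyes then lose retinal cells too, and the apparent damage from treatment shrinks.

Now for next month's bookings.

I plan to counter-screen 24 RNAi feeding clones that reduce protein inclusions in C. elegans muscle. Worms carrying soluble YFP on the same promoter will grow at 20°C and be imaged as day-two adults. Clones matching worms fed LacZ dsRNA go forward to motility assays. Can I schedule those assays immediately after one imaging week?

My schedule assumes that a treated group is a neutral one, and any shift in that group would be built into every verdict. The LacZ clone is my flat thread, and lost fluorescence is my retinal damage. If it dims the worms, I could spend weeks on clones that just make less protein. Loosening has no clear equivalent here, since a sequence problem calls for another sequence.

In fly cells, a non-targeting dsRNA can lower reporter expression, possibly by silencing one host gene. That evidence is thin, and for worms it is only a suspicion. I'll search both strands of the insert for 19-nucleotide matches to worm transcripts, then book an earlier session comparing LacZ, empty vector and an unrelated control dsRNA in independent batches. If only LacZ is dim, I'll replace it. Motility assays get booked once the baseline holds.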